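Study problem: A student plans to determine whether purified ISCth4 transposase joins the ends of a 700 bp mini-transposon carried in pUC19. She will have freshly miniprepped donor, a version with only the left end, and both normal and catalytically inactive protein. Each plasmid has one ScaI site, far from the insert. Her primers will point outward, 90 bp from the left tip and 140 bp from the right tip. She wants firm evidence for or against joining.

Question 1. What should she do to the DNA before adding protein, and why?

She should linearize both plasmids with ScaI, whose site avoids the ends, flanks and amplified region. Miniprep DNA is predominantly supercoiled. ISCth4 detectably joins ends on a linear donor but not on that donor in supercoiled form, so skipping the digest risks a false verdict of dead enzyme. The effect is established for a single donor and cut site, and she should expect it here while verifying her own products.

Question 2. How should she run the reaction and recognize a real junction?

A serviceable recipe is 500 ng of linear donor with 500 nM transposase in 100 μl containing 5 mM magnesium acetate, incubated for 18 hours at 37°C. She needs two separate negatives: normal protein with linear left-end donor, and inactive protein with linear two-end donor. As joining is inefficient, she should amplify 5 μl of each stopped reaction for 35 cycles.

The expected product is 90 + 140 = 230 bp plus a short spacer. Other sizes appear even without joining. She should clone the expected band and sequence about two dozen colonies, because most may lack a junction. Joined ends with a spacer matching a donor flank provide the evidence she wants.

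Question 3. Would success show that supercoils block DNA bending, and should she also cut the target in a later integration assay?

The answer to both is no. Cutting removes supercoils and opens the circle at once, and either change could be responsible. Adding topoisomerase-relaxed donor to a matched comparison would help separate them, but even joining on relaxed circles would not prove the bending explanation. Integration has the reverse preference, with preformed junctions entering supercoiled target much faster than linear target. She should cut her donor for joining and leave her target supercoiled for integration.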